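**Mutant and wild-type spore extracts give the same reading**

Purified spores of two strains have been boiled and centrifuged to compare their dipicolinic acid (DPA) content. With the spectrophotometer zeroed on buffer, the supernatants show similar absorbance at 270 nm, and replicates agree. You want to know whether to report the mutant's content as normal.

**Action:** Add an unboiled control for every preparation, using about three independent preparations per strain. Incubate paired 1 ml aliquots of roughly 2 × 10^7 counted spores for an hour, one boiling and one at 37°C. Centrifuge, then report both supernatant A270 values and their difference.

**Reason:** Spores with almost no DPA can release other absorbing substances without heat, reproducibly mimicking a normal result.

**Confirmation:** Combine 10 µl of each supernatant with 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. Wait 15 minutes and measure fluorescence (excitation 270 nm, emission 545 nm) against standards in matching buffer. Multiply the boiled-minus-unboiled concentration by extract volume and divide by spore number.

**Interpretation:** High unboiled absorbance with little terbium signal indicates interference. Substantial unboiled terbium signal suggests leakage or early germination. Where the assays differ, rely on terbium if a DPA spike is recovered.

**Scope:** Evidence for this background is limited to Clostridium difficile mutants, so let these controls decide for your strain. Matching boiled values alone establish neither normal content nor a defect.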